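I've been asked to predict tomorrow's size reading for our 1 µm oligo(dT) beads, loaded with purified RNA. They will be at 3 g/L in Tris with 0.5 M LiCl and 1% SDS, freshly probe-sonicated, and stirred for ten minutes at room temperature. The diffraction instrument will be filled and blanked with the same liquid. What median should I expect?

Background from the detergent is the obvious concern, but the matched blank covers it. I'm more interested in whether one detected particle means one bead. If things adhere when they collide, each group gets sized as an individual and the median climbs. Loaded beads do that in deionized water, reaching 3–6 µm within minutes.

That requires a liquid in which they stick, though, or clumps left over from storage. Sonication deals with the leftovers, and this salt and SDS buffer keeps these beads apart even at 4 g/L. Salt screening would suggest otherwise, but the detergent probably stabilizes them. I'll predict 1.1–1.2 µm and run the measurement as written.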